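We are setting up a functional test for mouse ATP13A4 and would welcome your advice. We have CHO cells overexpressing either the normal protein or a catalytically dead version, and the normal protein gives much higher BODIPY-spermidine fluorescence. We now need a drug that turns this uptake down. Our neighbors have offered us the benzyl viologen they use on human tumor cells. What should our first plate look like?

Build the plate around MGBG, a spermidine analog that competes for uptake. Your neighbors' success may not transfer, because benzyl viologen can reduce one line's endogenous uptake yet spare uptake from overexpressed ATP13A4 in another.

Give parental cells and both derivatives 10 µM MGBG for 30 minutes, 1 mM benzyl viologen for 90 minutes, or matched vehicle. Then label with 1 µM probe for two hours and wash. The overexpression evidence comes from a single cell background, so check which drug narrows your normal-versus-dead difference without harming the hamster cells.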